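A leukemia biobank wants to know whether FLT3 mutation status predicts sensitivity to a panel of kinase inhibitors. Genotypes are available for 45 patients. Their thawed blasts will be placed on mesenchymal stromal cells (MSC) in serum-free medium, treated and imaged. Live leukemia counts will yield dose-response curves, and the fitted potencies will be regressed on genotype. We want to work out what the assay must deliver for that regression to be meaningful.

Write each image count as C = fN, where N is the number of live blasts and f is the fraction that software resolves. Measured viability is then

C(drug)/C(vehicle) = [N(drug)/N(vehicle)] × [f(drug)/f(vehicle)].

Normalization therefore works only when f is similar across wells. Blasts added in fresh medium can detach the stroma into mixed clumps, making f low and erratic. The resulting potencies could obscure a genotype effect, so the monolayer must be protected at plating.

The remedy is empirical, and its mechanism is unknown. Rinse separate, 70% confluent MSC dishes with PBS and incubate them in screening medium for three days. Centrifuge this conditioned medium and immediately suspend the blasts in the undiluted supernatant.

Assay wells, seeded with MSC the previous day, retain their volume V. Adding a volume v should give v/(V + v) = 1/3, so v = V/2. For n blasts per well, prepare a density of 2n/V.

Dose after 24 hours and image 72 hours later. Repeat strongly detached screens before fitting the regression. Support is limited, so confirm that potencies agree between fresh and conditioned medium where both layers survive.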